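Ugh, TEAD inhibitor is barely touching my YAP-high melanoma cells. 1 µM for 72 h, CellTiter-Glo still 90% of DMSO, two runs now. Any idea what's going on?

My best bet is that your cells don't need TEAD for short-term growth, as YAP-high often isn't YAP-dependent. Check with qPCR for CCN1, CCN2 and ANKRD1 after 24 hours at 0.1, 1 and 3 µM, ideally alongside sensitive NCI-H226 cells.

1. If targets fall, the drug works, but 72 hours can miss slow cytostasis. Run a 10 to 14 day colony assay, redosing every three days. If that's flat, test invasion or, if BRAF-mutant, combination with a BRAF inhibitor.
2. If targets fall only in H226, suspect paralog coverage and switch to a pan-TEAD inhibitor.
3. If neither line responds, try fresh compound and check for precipitation.

Seed sparsely, since confluent DMSO wells hide growth differences. If it's still unclear, knock down YAP and TAZ together to test dependence directly.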